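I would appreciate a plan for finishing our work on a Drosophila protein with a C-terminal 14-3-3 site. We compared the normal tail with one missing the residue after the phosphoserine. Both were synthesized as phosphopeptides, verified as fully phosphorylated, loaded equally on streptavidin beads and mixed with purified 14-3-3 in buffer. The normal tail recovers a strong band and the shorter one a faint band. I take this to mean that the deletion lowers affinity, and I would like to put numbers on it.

Your interpretation is sound. A faint band becomes ambiguous when cells, a lysate or a kinase reaction control how much bait carries phosphate. A deletion beside the serine can then reduce both phosphorylation and affinity, making a moderate binding defect look total. Your baits were fully phosphorylated beforehand and met only purified protein, so the difference reflects binding. You can go straight to a standard titration.

1. Obtain both phosphopeptides with the same fluorescent label at the N terminus, leaving the C terminus free. Include unphosphorylated versions as negative controls.

2. Use the same 14-3-3 isoform as in your pull-down, since isoforms can differ considerably in affinity. Measure its concentration and prepare a dilution series from 1 nM to about 100 µM.

3. Add each peptide at about 10 nM, and include wells without protein. Keep buffer and temperature identical, and read fluorescence polarization once the signal is steady.

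4. Fit signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration. This assumes that protein is in excess, so use a fit that allows for depletion if the Kd approaches the peptide concentration.

5. Repeat with independent dilutions, placing more points around each fitted Kd. If the shorter peptide does not approach a plateau, give a lower limit for its Kd.

6. Divide the mutant's Kd by the parent's and report that ratio, with its uncertainty, as the cost of the deletion. Take both values from this assay, because surface and solution methods can disagree severalfold.

Do not expect the ratio to match your band intensities. Pull-downs act as coarse thresholds because weak complexes are lost during washing, so the bands give the direction of the change and the titration gives its size. You need neither kinase assays nor phosphate-affinity gels to answer this question.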